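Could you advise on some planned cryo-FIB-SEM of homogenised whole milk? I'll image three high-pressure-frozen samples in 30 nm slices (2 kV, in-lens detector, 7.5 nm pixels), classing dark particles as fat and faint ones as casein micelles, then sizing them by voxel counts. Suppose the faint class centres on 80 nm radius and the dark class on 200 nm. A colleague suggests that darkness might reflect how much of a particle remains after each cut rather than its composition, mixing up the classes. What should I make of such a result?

Suppose we ended up with the wrong classes although all three samples agreed. The hidden step would be assigning composition from brightness, since the same error would recur in each. Your colleague's mechanism could do that if particles were thin compared with the depth supplying the signal.

So let's draw them. An 80 nm radius spans about five slices and 21 pixels, while a 200 nm radius spans about thirteen slices and 53 pixels. At 2 kV, the in-lens signal comes mainly from near the surface, roughly the top few to few tens of nanometres. A thin remnant could look faint in a particle's last slice, but central sections of both classes have ample material beneath them. Fading caps would blur the sizes somewhat and might mislabel the very smallest fat droplets, but they would hardly create a whole population spanning five slices.

We also expect a compositional difference. Lipid typically looks dark in these images, whereas casein micelles are mostly water and contrast weakly with their surroundings.

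We can therefore reasonably read the result as casein micelles near 80 nm radius and homogenised fat globules near 200 nm, both plausible sizes. To answer your colleague directly, we can follow particles through the stack and confirm that their central slices stay consistently dark or faint.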